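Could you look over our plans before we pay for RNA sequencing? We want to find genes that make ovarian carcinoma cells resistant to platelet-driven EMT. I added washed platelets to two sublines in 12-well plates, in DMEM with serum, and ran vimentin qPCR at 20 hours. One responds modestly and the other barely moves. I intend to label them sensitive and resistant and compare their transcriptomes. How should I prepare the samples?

Verify those labels first. Calcium in DMEM can blunt induction, probably by activating platelets before they meet the cells, so your resistant subline may be understimulated. Titrate EGTA in both sublines before you sequence anything.

1. Keep the washed platelets at room temperature in PBS with 0.2% disodium citrate and 1% BSA, at 2–4 × 10⁸/mL.
2. Give each confluent well 440 µL of fresh medium, keeping the serum.
3. Assign wells to 0, 1, 1.5, 2, 2.5 and 3.5 mM EGTA. At every dose, include buffer, platelet and TGF-β (20 ng/mL) conditions. The close spacing matters most, because roughly matching DMEM's 1.8 mM calcium can help, while exceeding 3 mM can almost erase induction.
4. Add EGTA immediately before the platelets. The stock volume is target concentration times final volume divided by stock concentration, so 2 mM in 480 µL takes 9.6 µL of 100 mM stock.
5. Add platelets to about 2 × 10⁷/mL.
6. At 18–20 hours, rinse them away and extract RNA. A five-hour harvest is too early for vimentin.
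7. Select the dose with the greatest platelet response that leaves baseline expression, TGF-β induction and attachment unchanged.
8. At that dose, test dependence on TGF-β signaling by pretreating cells with 5 µM SB431542 for 30 minutes.

Next, compare untreated vimentin between the sublines. Cells that start high can show a small fold change without being resistant. Persistent E-cadherin does not establish resistance either, since it can accompany strong vimentin induction.

Support for EGTA is limited, and early activation is an inferred explanation. Your platelet wells with and without EGTA will show whether you gain anything. Try this before using more platelets or adding thrombin, which bypasses activation by the tumor cells, and titrate again if you switch media. If the sublines still differ after these checks, go ahead with sequencing.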